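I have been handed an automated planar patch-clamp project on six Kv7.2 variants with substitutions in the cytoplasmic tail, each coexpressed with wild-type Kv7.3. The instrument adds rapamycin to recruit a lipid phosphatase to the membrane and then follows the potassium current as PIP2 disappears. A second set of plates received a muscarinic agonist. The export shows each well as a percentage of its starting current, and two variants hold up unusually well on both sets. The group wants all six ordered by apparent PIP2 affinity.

I could sort by current remaining, but that might put the list backwards. A variant that exchanges PIP2 slowly could outlast both treatments while needing more lipid to open, so the second set of plates is no independent check. Such a variant would start with a small current, which the percentage export hides. Above all, I need absolute currents and their response to extra PIP2.

1. I will express wild type and every variant with and without the kinase PIP5K, fixing channel DNA amounts and subunit ratios. A pore mutant will provide a defect that lipid should not repair.
2. I will record at a saturating +40 mV and export pA/pF. Activation midpoints won't do, because they can shift equally in variant and wild type.
3. I will calculate F = mean density with PIP5K / mean density without it. An F above that of the matching wild-type heteromer suggests lower apparent affinity. I will bootstrap the differences and leave unresolved pairs tied.
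4. I will check surface expression and whether rescue reaches wild-type levels. Partly rescued variants get a separate list, since very weak binding and faulty conduction, coupling or trafficking all remain possible.
5. Rapamycin recruitment is effectively irreversible, so for kinetics I will use separate cells expressing a voltage-sensitive phosphatase. I will apply −20 mV for 2 seconds, +100 mV for 10 seconds and −20 mV for at least 30 seconds, taking decay and recovery half-times.
6. I will read large F with fast decay as lower apparent affinity, and small F with healthy basal current and slow decay as higher. Large F with slow decay and recovery suggests a greater PIP2 requirement with altered kinetics. I won't turn those rates into a dissociation constant.

The evidence for this reversal is narrow, slow exchange is a hypothesis, and rescue cannot distinguish binding from gating. I will check the rankings we depend on with diC8-PIP2 concentration-response curves in excised patches.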